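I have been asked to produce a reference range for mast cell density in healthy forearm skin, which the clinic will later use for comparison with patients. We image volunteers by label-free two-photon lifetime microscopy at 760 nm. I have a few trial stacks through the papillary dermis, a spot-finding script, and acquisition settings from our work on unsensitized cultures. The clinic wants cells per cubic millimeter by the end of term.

A density depends on which cells I can see, so I need to settle that first. Our cultures suggest that long-lifetime cells will be the bright ones. In living dermis the order reverses, and they are about 2.5 to 3 times dimmer than short-lifetime cells. A script tuned on obvious spots would push the whole reference range down.

I'll search the trial stacks near capillary loops for granular cells about 10 µm across, including faint ones in collagen gaps. After fitting two exponentials, I'll provisionally group amplitude-weighted lifetimes above 1,000 ps and below 800 ps, then compare counts at matched depths. Shape matters too, since other immune cells have overlapping lifetimes.

At fixed, safe power, my exposure will be pilot time × required photons / pilot photons, using the long group's binned counts. That group also sets the script's threshold.

Before dividing counts by volume, I'll rescan some fields for longer with a lower threshold. If the long-lifetime share rises, my settings still lose cells, and the range isn't ready for the clinic.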